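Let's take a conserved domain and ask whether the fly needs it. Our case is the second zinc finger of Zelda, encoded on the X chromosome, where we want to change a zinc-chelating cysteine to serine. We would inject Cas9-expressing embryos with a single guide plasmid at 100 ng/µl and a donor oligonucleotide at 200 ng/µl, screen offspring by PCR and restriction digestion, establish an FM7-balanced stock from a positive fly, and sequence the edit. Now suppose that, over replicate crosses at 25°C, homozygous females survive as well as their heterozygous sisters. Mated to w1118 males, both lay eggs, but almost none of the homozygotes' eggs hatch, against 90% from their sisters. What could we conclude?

I'm looking at a maternal effect, since the homozygotes survive but their eggs fail, even those receiving a wild-type paternal X. What else in the procedure could cause that?

The injection, plasmid and free oligonucleotide are generations behind me, and sequencing checks for local repair errors. The w1118 fathers and the temperature are shared with the sisters, whose 90% hatch also clears FM7 of any serious effect.

Cas9 could have left a second mutation, and FM7 would preserve it along with the whole founder X. However, autosomal hits wouldn't consistently follow the edit. I would need an X-linked recessive lesion that spares survival and egg laying but almost abolishes hatching. Few genes fit, and a reasonably specific guide is unlikely to hit one. A pre-existing mutation this severe should also be rare in a fertile injection stock. Zelda, meanwhile, is already known to be maternally required for activating the embryonic genome, making it much the likelier cause.

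Could the serine do more than disable the finger? It might destabilise the protein, but wholesale loss would kill the homozygotes themselves.

I would conclude that an intact second zinc finger is dispensable for female survival under these conditions, but is very probably required in maternally supplied Zelda for embryonic development. An independent edited line would cheaply confirm the attribution, and staining embryos would confirm fertilisation, show when they fail and check Zelda levels. Hatching alone cannot tell me whether the mutation reduces Zelda's activity or removes a restraint on it.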